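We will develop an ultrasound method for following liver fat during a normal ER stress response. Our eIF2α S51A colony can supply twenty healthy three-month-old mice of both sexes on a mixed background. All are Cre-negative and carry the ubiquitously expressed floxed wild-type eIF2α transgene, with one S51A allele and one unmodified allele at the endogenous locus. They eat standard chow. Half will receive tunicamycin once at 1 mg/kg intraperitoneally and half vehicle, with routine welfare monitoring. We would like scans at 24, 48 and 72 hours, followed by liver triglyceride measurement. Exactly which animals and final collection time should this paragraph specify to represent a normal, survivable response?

The colony name makes me ask whether a fatty liver here could reflect a defective stress response. Animals unable to phosphorylate eIF2α handle tunicamycin badly, and in S51A homozygotes I would have to ask how completely the transgene rescues them. These mice, though, retain one normal endogenous allele, and without Cre they also keep the wild-type transgene. They should have ample phosphorylatable protein. The metabolic weakness of heterozygotes is chiefly a concern under high-fat feeding, and these are healthy young adults on chow. I see no reason to exclude or replace them.

Next I wonder whether the signal could come from animals that are dying. A single 1 mg/kg dose is ordinarily sublethal over this interval in mice with an intact response. I expect liver fat to rise over the first day or two and perhaps begin receding by the third. Weight loss and kidney injury can occur, but routine monitoring is already planned, and nothing in this genotype calls for an earlier endpoint. Reduced eating may contribute some liver fat, but that is still real triglyceride for the ultrasound to detect.

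Could recovery erase the signal before collection? It may narrow the difference, but the earlier scans cover the likely peak, and the terminal assay will be paired with the last scan, whatever fat remains. Stopping sooner would sacrifice part of the course the method is meant to follow. Mixed background will add scatter, and sex can affect tunicamycin sensitivity, but neither should imitate a treatment effect unless allocation is lopsided.

Specify all twenty Cre-negative, transgene-positive S51A heterozygotes, three months old and chow-fed, randomized within sex to ten tunicamycin and ten vehicle. Scan at 24, 48 and 72 hours, and collect livers immediately after the 72-hour scan. I am reasonably confident this represents a normal, survivable response.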